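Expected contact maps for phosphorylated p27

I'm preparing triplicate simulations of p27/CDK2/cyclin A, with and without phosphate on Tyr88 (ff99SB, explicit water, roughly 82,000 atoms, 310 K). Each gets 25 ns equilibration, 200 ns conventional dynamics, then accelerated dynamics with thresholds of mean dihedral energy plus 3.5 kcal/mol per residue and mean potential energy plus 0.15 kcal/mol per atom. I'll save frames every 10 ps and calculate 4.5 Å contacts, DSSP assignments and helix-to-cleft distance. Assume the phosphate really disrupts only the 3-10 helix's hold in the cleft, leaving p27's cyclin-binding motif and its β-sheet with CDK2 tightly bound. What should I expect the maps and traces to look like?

I picture Tyr88 starting in CDK2's ATP pocket, suddenly carrying a bulky, charged phosphate. During equilibration, nearby side chains shift and water approaches, but the helix is still held by its neighbours. Leaving requires several contacts to break together, and the phosphate may linger on a nearby lysine or arginine. So my first concern is time: 200 ns of conventional dynamics could show only loosening. The accelerated stage addresses that barrier, making release plausible, although its timing will depend on run length and the boost's smoothing parameters.

Then I wonder whether the boost would shake everything loose, since the whole complex feels it. To spoil the comparison, it would have to eject the unphosphorylated helix too, or strip away the other anchors. These thresholds are in the usual range for solvated proteins, so I expect extra breathing and terminal fraying, with the extensive interfaces surviving. Raw accelerated occupancies won't be equilibrium populations, and exit times won't be physical rates, but the location of the change should still be clear.

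I therefore expect maps that look alike except around p27 residues 85 to 90 and their immediate neighbours. With phosphate, contacts to the CDK2 cleft, including the hinge around Glu81 to Leu83, should fade, perhaps replaced by transient contacts with basic surface residues. The RxLFG contacts with cyclin A and the intermolecular β-sheet should persist in both systems.

The unphosphorylated distance trace should stay near its starting value. The phosphorylated trace should stay close or shift modestly during conventional dynamics, then rise and fluctuate more widely under acceleration, at different times in different replicates, with some possibly only partly released. DSSP should retain the β-strand in both. The displaced segment may flicker among 3-10 helix, turn and coil, or leave still folded, so I would judge release by contacts and distance.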